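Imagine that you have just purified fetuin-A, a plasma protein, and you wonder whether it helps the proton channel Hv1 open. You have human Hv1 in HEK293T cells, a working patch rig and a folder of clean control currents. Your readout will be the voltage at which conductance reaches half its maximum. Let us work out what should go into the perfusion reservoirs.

Many of you will suggest EGTA everywhere, since stray zinc inhibits Hv1. But in these cells, EGTA or EDTA alone pulls the midpoint down by some 40 mV. Albumin, ordinarily a strong activator, cannot push it further. Your protein could look just as inert.

So your main reservoir holds 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, with no chelator or added divalents. Three others hold that solution plus protein, plus 1 mM EGTA, and plus both, all at the same pH. Measure an activation curve in each.

Suppose fetuin-A works only without EGTA. Was it just mopping up zinc? You cannot tell, because gating may already be saturated, and how chelators cause their shift is unsettled. Try H140A, which binds zinc far more weakly. An undiminished response argues against zinc removal. Next, mutate the S3–S4 loop to look for a specific contact. Finally, test association by FRET, with an unrelated protein of similar mass as your negative control. Those experiments are what let you talk about binding.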